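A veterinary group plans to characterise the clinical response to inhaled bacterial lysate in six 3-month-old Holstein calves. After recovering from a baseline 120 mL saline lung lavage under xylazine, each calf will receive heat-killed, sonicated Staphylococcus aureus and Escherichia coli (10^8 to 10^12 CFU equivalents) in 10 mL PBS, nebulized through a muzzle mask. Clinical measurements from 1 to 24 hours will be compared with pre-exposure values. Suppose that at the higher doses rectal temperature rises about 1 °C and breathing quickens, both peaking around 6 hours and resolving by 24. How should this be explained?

Rectal temperature reflects heat production, heat loss and the hypothalamic set point, while breathing responds to temperature, excitement and lung irritation. Neither is specific to lysate, so it helps to ask what these calves would do if they inhaled only PBS.

The mask and aerosol could cause struggling, coughing and faster breathing, perhaps with slight warming. To explain your result, though, that effect would have to build for hours after the mask came off and grow with lysate dose. Handling effects are greatest during restraint and usually fade within an hour or so, and every dose involves the same mask and 10 mL volume. They could colour the first reading, but are a poor explanation for a six-hour peak.

The preceding lavage deserves more thought, because it can itself cause mild inflammation and transient fever, and xylazine disturbs breathing and thermoregulation. Normal daily variation can also add roughly half a degree between morning and afternoon. However, with the same preparation and schedule, these effects should appear at low doses too. The lowest doses therefore give a reasonable ceiling on the procedural contribution, and a 1 °C rise confined to higher doses lies beyond it.

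The best explanation is a dose-dependent, self-limiting innate inflammatory response to the lysate. E. coli endotoxin survives heat killing, cattle are very sensitive to it, and staphylococcal lipoproteins and peptidoglycan add further stimulation. Airway macrophages and epithelium release IL-1, IL-6 and TNF, which raise the set point through prostaglandin E2. Breathing quickens with the fever and local inflammation. A peak near six hours with recovery by 24 fits a single, non-replicating stimulus well. It does not imply infection, and these measurements alone cannot say which bacterial component contributed most.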